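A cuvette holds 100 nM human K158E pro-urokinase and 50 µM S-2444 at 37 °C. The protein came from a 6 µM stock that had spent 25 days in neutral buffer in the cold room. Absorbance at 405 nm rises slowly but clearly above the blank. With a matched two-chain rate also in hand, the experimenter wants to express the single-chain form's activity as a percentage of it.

Rates from different species add. If a fraction a is cleaved and intact molecules have relative activity z, the measured ratio is R = a + (1 − a)z. Thus R approximates z only when a is much smaller than z, itself a few tenths of a percent at most.

Yet urokinase apparently cuts after Glu158 even at 4 °C, pushing a toward percent levels within weeks. Therefore, start afresh and restrain cleavage with 10 mM benzamidine. Because inhibition also lowers R, remove it by size exclusion just before each session and measure immediately. The evidence is slim, so confirm that R stays at its day-zero value.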